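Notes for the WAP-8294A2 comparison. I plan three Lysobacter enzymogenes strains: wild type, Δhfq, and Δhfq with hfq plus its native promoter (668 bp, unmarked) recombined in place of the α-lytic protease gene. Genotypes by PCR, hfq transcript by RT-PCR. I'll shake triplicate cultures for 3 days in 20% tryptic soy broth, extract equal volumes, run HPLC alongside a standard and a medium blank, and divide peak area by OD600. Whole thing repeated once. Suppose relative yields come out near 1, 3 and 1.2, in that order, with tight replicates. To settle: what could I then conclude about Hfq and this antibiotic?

If this conclusion turned out wrong despite clean controls, I'd look first at the complemented strain, because it carries two changes: hfq is restored and the α-lytic protease gene is lost. PCR and RT-PCR would look perfect even if protease loss were what lowered the yield.

For that to fool me, the restored hfq would have to do little despite being transcribed from its own promoter, while removing one secreted protease independently cut yield about 2.5-fold, landing almost exactly at wild type. The protease has no evident role in assembling this nonribosomal peptide, and if it degraded the product, deleting it would raise yield. An indirect effect through nutrition is conceivable, but the broth already supplies digested protein and Lysobacter has other proteases. I could believe a small contribution to the gap between 1 and 1.2, but a counterfeit rescue is unlikely. Deleting the protease gene alone in the Δhfq background would test it formally, though I wouldn't make the conclusion wait for that.

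I'd also consider the denominator, since a mutant that grows poorly or lyses by day 3 gains in peak area per OD. To explain the whole effect, its OD would have to be about a third of wild type with an unchanged peak. The raw measurements will show that immediately. A modest growth deficit would leave both the titre and the normalised yield elevated, and ordinary changes in cell shape are unlikely to distort OD per biomass threefold.

I would conclude that Hfq negatively affects WAP-8294A2 accumulation under these conditions: deleting it raises yield per OD about threefold, and restoring it reverses about 90% of the increase. I'd show raw peak areas and ODs alongside and state the insertion site. The experiment doesn't tell me whether Hfq acts directly on the biosynthetic transcripts or through other regulators or growth physiology.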